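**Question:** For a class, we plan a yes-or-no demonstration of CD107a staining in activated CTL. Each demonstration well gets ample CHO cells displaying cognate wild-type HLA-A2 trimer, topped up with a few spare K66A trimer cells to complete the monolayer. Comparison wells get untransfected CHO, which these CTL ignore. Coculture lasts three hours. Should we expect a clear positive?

**Best answer:** People will ask about reactivity to hamster cells, but you say your line has none. More interesting is the mutant being treated as inert filler, since a disabled molecule often keeps enough function to register. A yeast proteasome docking tail, for example, can seem to hold after losing its last residue, possibly through the contacts that remain. Likewise, K66A can still stimulate T cells, which is why V152E is the better starting point for an unrecognised trimer.

To mislead you, however, that activity would have to enter your baseline or be credited to the wrong source. Your baseline contains no trimer, and you only want activated cells to stain, whichever target activates them. Any contribution from K66A lands in wells already meant to be positive. Expect a clear yes, and use up the spare cells.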